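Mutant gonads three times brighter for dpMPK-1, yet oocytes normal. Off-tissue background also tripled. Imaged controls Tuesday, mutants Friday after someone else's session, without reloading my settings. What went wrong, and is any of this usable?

You almost certainly imaged the mutants with the previous user's settings. Off-tissue background shouldn't depend on genotype, so a matching threefold rise in signal and background points to higher exposure, gain or laser power. The normal oocytes fit with that.

Open one raw file from each day in Fiji with Bio-Formats and compare the metadata, including pinhole, binning and bit depth. If everything matches, suspect a difference in staining, washing or illumination. Imaging both slides back to back will separate a slide difference from a microscope one.

The images remain usable for morphology and for where the signal sits along the gonad. If nothing is saturated, you can also compare background-subtracted ratios within each gonad, such as proximal oocytes to pachytene. They can't support a threefold increase, and rescaling by background is too rough to establish or exclude a smaller one.

If the slides were stained together and have been kept cold and dark, reimage both in one session, setting exposure on the brightest sample and choosing gonads you haven't already bleached. Otherwise, dissect and stain both genotypes in parallel, aiming for 15 to 20 arms each. In future, load your settings from a saved image and include controls in every session.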